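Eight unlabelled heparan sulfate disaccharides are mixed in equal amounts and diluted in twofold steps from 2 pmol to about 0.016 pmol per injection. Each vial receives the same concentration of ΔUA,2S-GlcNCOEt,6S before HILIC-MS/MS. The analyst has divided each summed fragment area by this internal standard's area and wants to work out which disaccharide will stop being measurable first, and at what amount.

Each peak combines signal from the analyte, which shrinks on dilution, with any background from the spike, which stays fixed. The ratio is therefore R = kn + b, for amount n, slope k and background b. Detection requires kn to exceed the scatter in b, giving a limit near 3.3s/k. Obtain s as the standard deviation of R in replicate injections of internal standard alone, and confirm with low standards. Background is likeliest for the spike's nearest analogue, ΔUA,2S-GlcNAc,6S, so check it first. Ranking by fragility considers only k and can wrongly single out the trisulfated species.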